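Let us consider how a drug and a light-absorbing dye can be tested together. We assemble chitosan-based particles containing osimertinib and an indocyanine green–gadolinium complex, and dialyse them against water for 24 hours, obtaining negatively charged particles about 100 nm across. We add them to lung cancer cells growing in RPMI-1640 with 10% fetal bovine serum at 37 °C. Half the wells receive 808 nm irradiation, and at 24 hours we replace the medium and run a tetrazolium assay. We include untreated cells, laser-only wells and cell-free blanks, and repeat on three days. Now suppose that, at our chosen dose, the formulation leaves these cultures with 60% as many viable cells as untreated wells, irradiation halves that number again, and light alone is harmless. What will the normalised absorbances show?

Let's start with what a tetrazolium assay was built for: cultured cells treated with soluble, mostly colourless compounds. It assumes that only living cells make formazan, that each makes a similar amount, and that nothing else contributes much colour. We are giving it a coloured particle, so we should check those assumptions.

Could our material contribute signal? Replacing the medium removes most of it, and the cell-free blanks cover material stuck to plastic or reacting with the reagent. They miss dye held inside cells, but indocyanine green absorbs mainly near 800 nm and only weakly at the 450 to 570 nm used for formazan. To move a result by ten percentage points, that residue would need a tenth of the untreated wells' absorbance, which is unlikely. We should simply avoid a far-red reference wavelength, where the dye absorbs more.

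Does each survivor still make its share of formazan? Osimertinib and heat can alter metabolism, so we might drift somewhat from the true cell count. But nothing here suggests a shift large enough to erase a twofold difference, and any photochemistry from the laser has ended before we add reagent.

We might also wonder whether particles characterised in water survive in medium. Unlike a dissolved drug, they can acquire a serum coat, clump or release cargo, although their negative charge and that coat may well help keep them dispersed. Any such change affects the dose delivered, and that is already included in the cell numbers we have supposed. It matters if we credit the effect to intact 100 nm particles, but it doesn't change how the survivors are counted.

So, after subtracting blanks and normalising to untreated cells, we expect about 1.0 for untreated wells, 1.0 for laser alone, 0.6 for the formulation and 0.3 for the formulation with irradiation. That shows added killing with light, though it does not by itself establish synergy between drug and dye.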